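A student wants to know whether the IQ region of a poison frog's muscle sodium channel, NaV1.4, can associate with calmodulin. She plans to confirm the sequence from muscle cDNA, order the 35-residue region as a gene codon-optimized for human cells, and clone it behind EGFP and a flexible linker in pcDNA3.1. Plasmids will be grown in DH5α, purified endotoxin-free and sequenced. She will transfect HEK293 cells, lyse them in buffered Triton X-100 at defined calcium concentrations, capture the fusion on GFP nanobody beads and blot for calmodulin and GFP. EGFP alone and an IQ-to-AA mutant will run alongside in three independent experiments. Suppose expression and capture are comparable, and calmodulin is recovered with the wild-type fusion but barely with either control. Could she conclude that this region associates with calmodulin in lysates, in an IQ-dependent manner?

Let's follow the fusion from plasmid to blot and ask what else could put calmodulin on those beads. Sodium channel cDNAs can rearrange in bacteria, but we have only about 105 bases of recoded sequence, with no membrane segments, and the plasmids are sequenced. Codon optimization preserves the peptide, and checking muscle cDNA establishes that it is the one the frog encodes.

Next, we are offering a frog peptide to human calmodulin. That would matter for a divergent partner, but calmodulin is essentially identical across vertebrates. Could the cells' own sodium channels supply the signal? They would need a reason to follow the wild-type fusion specifically, and a short IQ peptide is far more likely to bind calmodulin itself. A bridging protein remains formally possible, but her claim of association in lysates allows for that, as it does for complexes forming after lysis.

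We should also consider stickiness, since calcium-loaded calmodulin binds many basic, amphipathic helices. EGFP alone accounts for binding to the tag and beads. The IQ-to-AA mutant keeps the peptide's length and charge, so its poor recovery argues against simple electrostatic attraction. Comparable expression and capture make a shortage of mutant bait unlikely. The substitution might affect local structure as well as contacts, but either way the association depends on those residues.

Finally, calcium can change how calmodulin grips an IQ motif, and this small protein can be lost during blotting. Her calcium concentrations are defined, though, and poor transfer would weaken every lane, so it would hardly create a repeated preference for wild type.

None of these risks seriously threatens the reading, so we should go ahead as planned. With the supposed results, we can be quite confident that this region associates with calmodulin in HEK293 lysates, in an IQ-dependent manner, at the calcium concentrations tested. Direct binding and regulation of the intact channel are separate questions that her conclusion does not need to settle.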